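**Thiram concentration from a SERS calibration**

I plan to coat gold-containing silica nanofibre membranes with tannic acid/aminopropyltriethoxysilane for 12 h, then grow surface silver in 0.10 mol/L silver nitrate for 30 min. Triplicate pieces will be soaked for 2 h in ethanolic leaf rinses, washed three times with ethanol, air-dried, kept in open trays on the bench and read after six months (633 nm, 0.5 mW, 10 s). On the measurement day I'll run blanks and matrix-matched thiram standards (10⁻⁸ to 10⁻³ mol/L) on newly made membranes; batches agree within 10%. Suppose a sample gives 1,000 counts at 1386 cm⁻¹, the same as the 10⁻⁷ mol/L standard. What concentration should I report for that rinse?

I can equate these signals only if the sample and standard membranes enhance equally and retain thiram equally when read. The 10% batch agreement supports that for fresh membranes, but my sample has spent six months in open air.

Storing a loaded substrate relies on a stable surface, which gold largely provides. Here much of the enhancement comes from exposed nanoscale silver. It oxidises, reacts with airborne sulfur compounds and gradually changes shape. Enhancement depends on the first few nanometres and on narrow gaps, so even slight tarnish can cut it severalfold over weeks to months. The tannic acid coating lies mainly beneath the silver, and the buried gold will not replace the lost enhancement. Trace thiram is also unlikely to form a complete protective layer.

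I also wonder whether the thiram survives. Binding to silver as dithiocarbamate should limit evaporation, but six months of air and light could degrade some, lowering the signal further. Fresh matrix-matched standards reproduce neither loss. Because SERS calibrations spanning five decades are usually strongly compressed, a severalfold signal loss could mean a tenfold or greater concentration error.

I would not report 10⁻⁷ mol/L. Provided the band really is thiram, the original rinse was probably more concentrated, possibly by a large factor that this reading cannot establish. I would read samples promptly alongside standards, or reanalyse properly preserved rinse on fresh membranes. If the delay is unavoidable, I would load standards at the same time, store everything together in the dark under inert gas and verify recovery.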